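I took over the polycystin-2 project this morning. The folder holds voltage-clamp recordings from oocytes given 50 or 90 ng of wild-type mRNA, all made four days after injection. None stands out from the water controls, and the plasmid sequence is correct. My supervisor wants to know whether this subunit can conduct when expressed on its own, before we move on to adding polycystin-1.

Flat traces like these arise when wild-type polycystin-2 is clamped too early, since even 90 ng shows nothing at days 3–5. Perhaps it reaches the surface slowly, though that is unproven. I will keep the 90 ng dose, culture plenty of spare cells, and record on day 7. That day is only a working choice, so I need healthy cells that clearly exceed week-old water controls.

F604P is tempting, but it would compromise our next step. Polycystin-1 can lower its inward current while raising that of wild type.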